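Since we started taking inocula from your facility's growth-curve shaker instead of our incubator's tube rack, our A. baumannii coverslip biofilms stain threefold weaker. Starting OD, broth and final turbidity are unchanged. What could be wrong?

The likeliest cause is that your starter is now shaken, assuming the tubes in your rack stood still. Static A. baumannii starters can give much more biofilm on glass, probably because quorum sensing signals build up and prime cells to attach, though that mechanism is unproven. A well-shaken culture can reach the same turbidity with cells that attach much less readily, and diluting to the same OD won't correct that. I'd go back to the rack for your inocula, mixing only at harvest and diluting straight into the assay.

There are three other possibilities, in the order I'd check them:

- The cells may be in a different growth phase. Shaken cultures usually plateau sooner, so they have spent longer in stationary phase at the same harvest time. Use the growth curve to pick an earlier harvest.
- The temperature or lighting may differ. Both regulate attachment in this species, so measure the temperature in a dummy vessel and keep cultures dark.
- The vessel or sampling may have changed. Adherent cells can stay behind on the walls of small wells or flasks, leaving you to pipette the least sticky ones. Use your original tubes and fill volume, and resuspend any ring or film.

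To separate these, split one starter among identical tubes. Put one in the old rack, one in the shaker, and one standing still at the shaker's temperature and lighting, ideally inside it on a fixed surface. Include the facility's usual vessel if it differs. Harvest all at the same age, vortex each well, dilute to your usual OD, and run at least three coverslips per condition together.

If only the two static tubes give strong biofilms, shaking is responsible. If only the rack works, look at temperature and light. If only the facility's vessel fails, suspect the vessel or sampling. If all are weak, the timing was probably coincidental, so restreak from the freezer and check your stain and coverslip lot.

If you must take cells from the shaker, try giving them one static passage of about 24 hours at 37°C immediately before the assay. Keep any results from the two inoculum methods separate, since the biofilms may also respond differently to treatment.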